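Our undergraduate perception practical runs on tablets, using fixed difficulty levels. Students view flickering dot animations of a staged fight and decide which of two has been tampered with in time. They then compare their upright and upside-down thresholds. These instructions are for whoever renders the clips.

1. Keep three three-joint limbs per figure, and draw three time offsets within ±kS/2, where k is scrambling strength and S is about 1.5 seconds.
2. Shuffle those same offsets among each limb's joints, so that every limb breaks internally. Shifting limbs whole gives almost no inversion cost, probably because they still look human.
3. Cover a wide range of k, because inverting both animations should roughly double the 75 percent correct threshold.
4. Try both schemes before class, since evidence across display types is limited.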